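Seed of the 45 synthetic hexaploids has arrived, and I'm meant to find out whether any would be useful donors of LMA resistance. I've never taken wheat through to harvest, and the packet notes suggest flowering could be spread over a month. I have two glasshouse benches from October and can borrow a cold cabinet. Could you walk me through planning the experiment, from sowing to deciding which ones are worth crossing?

Chill each spike by its own flowering date, which makes the spread manageable.

1. Vernalise seedlings for six weeks at about 4°C, since many synthetics need it.
2. Randomise four pots per line across both benches, around 22/15°C with long days. Stagger sowings of Hartog and Janz (low) and Spica (high). Chinese Spring, another low check, can read high when chilled after warm growth, though not everywhere, so confirm your low checks stay low after chilling.
3. Tag spikes as anthers appear, and keep heads dry.
4. About 26 days later, stand two cut tillers per plant in water at 18/12°C for seven days, then ripen them in the glasshouse. Leave others unchilled.
5. Thresh gently by hand, as the glumes are tough, and assay amylase per spike.
6. Retest lines that stay near the low checks in both treatments while Spica reads high.
7. Cross the best three to five, trying several elite parents because hybrid necrosis is common.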